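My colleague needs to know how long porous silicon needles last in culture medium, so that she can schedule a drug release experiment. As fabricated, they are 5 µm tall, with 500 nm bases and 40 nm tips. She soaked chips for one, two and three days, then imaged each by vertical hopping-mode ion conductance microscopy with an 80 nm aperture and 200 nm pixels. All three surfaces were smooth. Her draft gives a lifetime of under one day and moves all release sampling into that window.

That lifetime could be far too short, because intact needles could give the same smooth images. Their wall angle is arctan[(500 − 40)/(2 × 5000)], or 2.6° from vertical. Such walls hardly reduce the current of a descending pipette, and the tips are easily missed, so the setpoint may be reached only at the substrate.

She should first scan an unsoaked chip whose needles have been confirmed by electron microscopy. If that also looks smooth, her series says nothing about dissolution. This control matters because no critical wall angle is established.

She should then repeat the series with the pipette and hopping axis about 33° above the chip, letting the aperture sense the flanks. Hops need to exceed 5/sin 33°, roughly 9.2 µm, and each needle will hide about 7.7 µm behind it. After slope correction, height is w sin 33° + u cos 33°, where w points back along the pipette and u is perpendicular and upward. She can estimate a lifetime from those heights once electron microscopy shows that scanning left the control undamaged.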